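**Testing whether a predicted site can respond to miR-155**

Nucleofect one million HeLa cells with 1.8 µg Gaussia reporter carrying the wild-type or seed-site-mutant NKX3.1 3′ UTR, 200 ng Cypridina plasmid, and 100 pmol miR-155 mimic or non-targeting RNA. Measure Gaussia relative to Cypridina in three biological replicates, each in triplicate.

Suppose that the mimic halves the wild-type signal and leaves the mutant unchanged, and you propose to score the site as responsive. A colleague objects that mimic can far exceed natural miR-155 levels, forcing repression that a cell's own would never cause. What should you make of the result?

The colleague is right that 100 pmol of mimic can raise miR-155 well above natural levels. Whether that matters depends on the claim. It could overturn a conclusion that endogenous miR-155 halves NKX3.1 expression, but the question here is only whether the site can respond, and supplying ample miRNA is an appropriate way to test that.

Excess mimic would mislead on this narrower question if it lowered the signal independently of the site, through toxicity, competition for Argonaute or effects on either luciferase. Such effects would have to halve the wild-type ratio while sparing a reporter that differs only in its seed match. That is unlikely. The non-targeting RNA controls for the RNA load, Cypridina accounts for delivery and general secretion, and the unchanged mutant ties the repression to the predicted sequence.

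The site should be scored as responsive: miR-155 mimic represses the NKX3.1 3′ UTR reporter about twofold in HeLa cells, and this requires an intact seed match. Whether natural miR-155 regulates the native gene is a separate question, which would call for inhibiting miR-155 or editing the site in cells expressing both. That work is not needed for the present score.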